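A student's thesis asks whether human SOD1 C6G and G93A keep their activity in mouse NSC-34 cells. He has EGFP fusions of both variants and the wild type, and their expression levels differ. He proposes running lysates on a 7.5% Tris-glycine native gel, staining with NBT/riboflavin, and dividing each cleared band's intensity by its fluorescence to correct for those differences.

**1. Why will this division fail to give a fair comparison?**

The cleared region can contain two enzymes, because endogenous mouse SOD1 and SOD1-EGFP migrate almost together under these conditions. Only the fusion fluoresces. His ratio therefore carries an extra term, overlapping host activity divided by fusion fluorescence, which grows as expression falls.

**2. Which conclusions are most at risk?**

Scarce or barely active variants could appear more functional than they are. If half the activity in a measured region came from the host, the estimate would be roughly twice the true value. That figure is arithmetic, as the actual error has not been quantified.

**3. What should he change, and how will he know it worked?**

He should measure activity with SOD1-tdTomato, retaining EGFP for imaging and denaturing immunoblots. The better separation is supported only qualitatively, so he must see no clearing at fusion positions in untransfected and inactive G85R lanes, adjusting gel percentage or run duration if necessary. He can then calculate background-subtracted clearing per unit of fluorescence at a linear loading, without the host band, relative to wild type.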